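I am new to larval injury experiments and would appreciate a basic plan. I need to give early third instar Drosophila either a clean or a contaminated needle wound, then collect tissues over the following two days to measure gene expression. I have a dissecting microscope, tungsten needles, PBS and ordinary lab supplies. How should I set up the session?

Add mineral oil to your supplies and make every puncture beneath it. A PBS drop seems the natural place to work, but there the body's pressure regularly ejects gut and fat body, costing you animals and spoiling tissue.

Set 50 µL of oil on roughly eight layers of parafilm. For contaminated wounds, coat rinsed larvae with a quick dip in concentrated bacteria before they enter it. All others go straight into clean oil. Using a tip of about 1 µm, enter the flank at abdominal segment 7 or 8. Every group, including an unwounded one, then spends ten minutes in oil on ice before receiving fresh food.

Remove larvae with extruded tissue, and harvest wounded ones only if they show a melanized clot. Collect clean-wound and unwounded controls each time. Confirm infection by comparing bacterial 16S rRNA, normalized to a host transcript, against uninfected larvae.

The case for oil is qualitative, so begin with a practice session. Tally protrusions after the cold hold and survivors the following day to learn your own yield.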